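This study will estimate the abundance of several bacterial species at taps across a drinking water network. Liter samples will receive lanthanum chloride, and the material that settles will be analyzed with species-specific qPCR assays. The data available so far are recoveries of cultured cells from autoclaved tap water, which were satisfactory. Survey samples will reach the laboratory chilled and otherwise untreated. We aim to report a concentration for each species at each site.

Recovery figures like these arise because developers sterilize their water to obtain a clean background for spiking. That step can also change how well lanthanum collects cells. In tap water that has never been autoclaved, the same dose may produce no enrichment, so the existing figures could lead us to badly underestimate abundance. Low alkalinity is the suspected explanation. We will supplement with bicarbonate, which substantially raises capture, and omit pH adjustment, which is ineffective between 7 and 9.

Every liter will first receive 1.68 g of sodium bicarbonate (20 mM). After it dissolves, we will add 2 mL of 100 mM lanthanum chloride (0.2 mM final). Twenty minutes of mixing and 60 minutes of settling will follow. The top 90% will be withdrawn and subsampled, and the remainder homogenized for extraction.

Support for these conditions comes from limited work at the one-liter scale. A pilot will therefore test each target in non-autoclaved water from each supply, with replicates at 0, 10 and 20 mM added bicarbonate. Whether or not flocs are visible, we will calculate:

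Capture (%) = 100 × F / (F + S)

F and S are the target DNA concentration multiplied by the volume of the floc phase and supernatant, respectively. Our goal is above 60%. Values around 10% match the retained volume and will count as failure. A nondetect in either phase will leave capture undetermined and trigger a repeat at 10⁶-10⁷ CFU per liter.

Because this ratio describes only partitioning, survey concentrations will be corrected using overall recovery against a directly extracted spike. Factors will never be shared among species, since some are captured almost completely and others less than half. Low-level nondetects will not be read as absence. Targets with persistently poor capture will be concentrated by membrane filtration instead.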